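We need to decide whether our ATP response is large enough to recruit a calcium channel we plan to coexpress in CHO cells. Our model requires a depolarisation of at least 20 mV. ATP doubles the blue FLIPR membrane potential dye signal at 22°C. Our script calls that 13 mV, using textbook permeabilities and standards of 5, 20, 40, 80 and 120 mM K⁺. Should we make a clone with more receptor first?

Recheck the 13 mV first. It implies an apparent dye charge, |z|, near 1.35, against an expected 0.7, so the assumed permeabilities may have halved your answer.

Make a Nernst fit of ln(F/F0), the log of background-subtracted fluorescence over baseline, against ln(K/5), using steps above 10 mM and an intercept. If K⁺ dominates the potential, the slope is |z|, and ΔV = (25.4 mV/|z|) × ln 2. A slope of 0.6–0.7 gives 25–30 mV, clearing your threshold. One well below 0.6 may reflect weak K⁺ depolarisation and exaggerate changes twofold or more, so verify it electrically before deciding.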